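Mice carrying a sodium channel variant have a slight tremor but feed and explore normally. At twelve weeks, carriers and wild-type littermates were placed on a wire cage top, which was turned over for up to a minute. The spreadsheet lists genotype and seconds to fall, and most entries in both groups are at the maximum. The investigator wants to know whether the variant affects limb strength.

Change the task so that staying up requires the ability in question. The reason follows from how a hang time is produced.

Recorded time is the smaller of 60 seconds and the time an animal can sustain its chosen posture. That duration depends on capacity relative to effort. Healthy mice spend effort climbing, while impaired mice can save it by staying put, with hind paws hooked and tail wrapped. Lower capacity with lower effort can yield the same minute. Hence even a narrow confidence interval around zero cannot bound the weakness.

It follows that you should measure the strategy and remove the spare holds. Score movement, hooking and wrapping on video. Then mount a metal rod, 3 mm thick and about 90 cm long, between posts roughly 60 cm above padding. Run three trials of up to 60 seconds, recording falls, hind paw lifting and travel. Reaching a post counts as success. Compare genotypes within each trial using Welch's test, or censor successes if they are common.

A deficit here may involve coordination and trunk control as well as force.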